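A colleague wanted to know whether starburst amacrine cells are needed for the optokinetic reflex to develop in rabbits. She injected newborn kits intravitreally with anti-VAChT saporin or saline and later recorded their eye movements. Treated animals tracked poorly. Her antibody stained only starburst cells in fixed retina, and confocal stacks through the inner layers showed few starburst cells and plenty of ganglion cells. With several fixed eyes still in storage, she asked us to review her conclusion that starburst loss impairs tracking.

Her stacks stop short of the outer edge of the inner nuclear layer, where horizontal cells sit. A VAChT immunotoxin can deplete these as severely as its target while leaving most ganglion cells alive. Her clean staining shows where the antibody binds after fixation, but death depends on uptake and vulnerability in life. The evidence is thin and comes from young ferrets, so she needs to look in rabbit.

She should cut the stored eyes vertically, matching eccentricity and using tissue from the testing age. After establishing rabbit labeling patterns in controls, she should stain for ChAT, calbindin and a ganglion cell marker, and measure thickness with DAPI. Each class needs its own count per millimeter, averaged by animal. She can then compare each loss, 1 − (treated density / control density), with the starburst loss and verify any surprise with another marker.

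For now, she can report that the treatment impairs tracking. If horizontal cells prove depleted, assigning the deficit to starburst cells will take an independent, more selective manipulation.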